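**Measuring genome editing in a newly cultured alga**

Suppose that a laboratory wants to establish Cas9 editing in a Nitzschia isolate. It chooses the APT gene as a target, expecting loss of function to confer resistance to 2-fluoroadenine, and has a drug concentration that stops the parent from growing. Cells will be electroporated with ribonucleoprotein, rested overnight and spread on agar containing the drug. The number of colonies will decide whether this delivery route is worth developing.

A count of resistant colonies reflects two things: how many cells were edited, and how many of those went on to grow on the selection plate. A bare plate cannot tell you which was lacking.

In APT selection the second factor can dominate. Freshly edited cells of the diatom Phaeodactylum, plated after a day of recovery, yield far more colonies on 2-fluoroadenine when adenine is added, and nearly all are lost without it. This is so even though adenine inhibits the wild type and APT is the enzyme that salvages it. Whether Nitzschia behaves alike is unknown, so the plates should be tested before delivery is judged.

1. Prepare the isolate's usual agar with the selective dose of 2-fluoroadenine. Add adenine to half of it. The first concentration to try is 5 µg/ml, which is used with 10 µM drug in Phaeodactylum.
2. Electroporate one sample with the complete ribonucleoprotein and another without guide. Let both recover without selection for 16 to 24 hours.
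3. Divide each sample equally between the two kinds of plate. Splitting a single transformation ensures that differences in delivery cannot explain a difference in yield.
4. Incubate all plates together under the isolate's normal conditions, and count the colonies.
5. Pick several colonies and sequence every APT allele. Record any allele that cannot be read as unconfirmed.

If the supplemented plates give more edited colonies and the controls remain clear, adopt adenine. If the yields are equal, it is optional. If the controls grow or the colonies prove unedited, examine the drug batch and the plating density. If nothing grows anywhere, turn to delivery and cell viability.

Base the decision about electroporation on the number of edited colonies from whichever medium recovers more of them while keeping the controls clear.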